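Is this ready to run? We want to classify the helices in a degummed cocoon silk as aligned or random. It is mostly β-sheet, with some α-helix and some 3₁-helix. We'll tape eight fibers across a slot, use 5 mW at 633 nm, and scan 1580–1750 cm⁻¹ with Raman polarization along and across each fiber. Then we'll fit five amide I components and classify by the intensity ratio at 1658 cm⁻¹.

Your decision rests on a component that, even after fitting, contains two different structures. Any combined measurement can mute a strong effect, because indifferent contributors water it down and contrary ones subtract from it. Cell biologists meet the milder version when a receptor activated only at cell junctions looks silent in a whole-cell extract, probably because the remaining receptor swamps it.

You risk the subtracting version. Along a fiber axis, α-helices make 1658 brighter in the parallel spectrum, and 3₁-helices make it brighter in the perpendicular one. Together they could give a ratio near one, and you would classify aligned helices as random. That account is probable rather than proven, and may not hold for every silk, but your scan couldn't tell you either way.

So widen it to 1150–1750 cm⁻¹ before you start. Fit the two spectra with common positions, widths and shapes, giving amide III about six components, including 1266 and 1241 cm⁻¹, and fitting 1416 cm⁻¹ with its neighbors. Your abundant β-sheet can polarize 1241 by itself, so look to 1266 and 1416 for evidence of orientation, and check that the 1266 result survives changes in neighboring widths. Put a fiber in the random class only if all these bands join amide I at a well-determined ratio near one.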